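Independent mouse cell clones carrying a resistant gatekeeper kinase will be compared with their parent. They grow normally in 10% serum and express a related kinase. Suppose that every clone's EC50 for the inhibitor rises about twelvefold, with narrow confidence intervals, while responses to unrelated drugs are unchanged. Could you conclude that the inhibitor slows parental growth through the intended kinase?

Model answer: Growth is a final outcome, so an alternative pathway could be sustaining it unnoticed. Bacteria without their transferrin receptor, for example, can still grow on that iron source, probably by importing released iron another way. Here, a weakened gatekeeper enzyme might leave cells more reliant on the related kinase. If the inhibitor also blocked that relative, resistance would shrink, and could even become hypersensitivity.

However, this effect lowers the mutant's EC50, whereas the supposed result is a large, specific rise. It may have trimmed the shift, but has plainly not hidden it. The usual conclusion therefore stands without further controls: the result supports growth inhibition through the intended kinase.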